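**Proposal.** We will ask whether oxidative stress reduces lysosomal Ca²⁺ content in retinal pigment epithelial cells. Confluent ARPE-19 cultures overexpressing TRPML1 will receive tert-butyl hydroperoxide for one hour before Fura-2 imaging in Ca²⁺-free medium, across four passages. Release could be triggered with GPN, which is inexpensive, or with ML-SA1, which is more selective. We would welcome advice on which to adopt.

**Review.** One candidate works through a protein that the treatment is liable to modify. A measurement of that kind mixes the quantity stored with the responsiveness of the release machinery, and the two can move in opposite directions when persistent opening spends the reserve.

Because oxidants activate TRPML1, ML-SA1 could understate the very loss you are seeking, or turn it into an apparent gain. After an hour of 10 μM CCCP, overexpressing cells give a weaker GPN response and a stronger ML-SA1 peak. Heightened gating probably more than compensates for a partly depleted store. I suspect the same with your peroxide, though it needs testing.

Adopt GPN for the content question, since it doesn't need TRPML1, and acknowledge that it can also release ER Ca²⁺. Include 1 mM EGTA, and normalize baseline-subtracted peaks to vehicle. Keep a few sister coverslips for a submaximal dose of ML-SA1, analysed the same way. Should that peak rise as the GPN peak falls, treat the pair as evidence suggesting tonic channel activity, and do not discard either as a failed assay.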